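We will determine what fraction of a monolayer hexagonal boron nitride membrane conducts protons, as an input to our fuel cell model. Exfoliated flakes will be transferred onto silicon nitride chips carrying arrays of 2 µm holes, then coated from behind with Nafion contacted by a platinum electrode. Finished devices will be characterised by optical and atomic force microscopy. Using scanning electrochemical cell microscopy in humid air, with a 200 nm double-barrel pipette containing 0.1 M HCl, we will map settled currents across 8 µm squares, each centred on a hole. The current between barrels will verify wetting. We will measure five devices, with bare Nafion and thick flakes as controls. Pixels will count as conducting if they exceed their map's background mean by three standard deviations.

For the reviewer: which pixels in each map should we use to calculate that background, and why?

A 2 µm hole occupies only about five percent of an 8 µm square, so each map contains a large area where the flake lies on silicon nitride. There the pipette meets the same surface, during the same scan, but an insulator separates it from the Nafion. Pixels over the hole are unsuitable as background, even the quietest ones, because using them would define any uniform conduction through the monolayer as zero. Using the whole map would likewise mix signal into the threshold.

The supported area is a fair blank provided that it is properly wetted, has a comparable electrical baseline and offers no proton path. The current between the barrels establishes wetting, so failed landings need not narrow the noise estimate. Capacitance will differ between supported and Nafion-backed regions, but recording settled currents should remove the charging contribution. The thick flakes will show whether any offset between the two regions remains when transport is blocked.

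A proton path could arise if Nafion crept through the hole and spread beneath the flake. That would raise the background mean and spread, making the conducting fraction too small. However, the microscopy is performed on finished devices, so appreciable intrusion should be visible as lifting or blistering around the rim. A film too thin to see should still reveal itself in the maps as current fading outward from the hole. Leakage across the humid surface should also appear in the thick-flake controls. A narrow path could reach much farther than a spreading film, though. A transferred monolayer is rarely flat everywhere, and a wrinkle is effectively a tunnel between crystal and substrate. One that opens onto hydrated Nafion could fill with water and carry protons that have crossed the flake micrometres from any hole. No fixed margin around the rim would reliably exclude it, and thick flakes would not expose it, because they block the initial crossing. Counting those pixels as background would put real signal into the mean and spread, hiding weaker conduction over the hole.

I would use only successfully wetted pixels where the monolayer lies flat on silicon nitride, at least a meniscus width from both rims and wrinkles. Choose them by overlaying each map on the atomic force topography, so that pixels are never selected for having low current. Trace any active line outward before calling it a leak, since it may lead to a neighbouring hole in the array.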